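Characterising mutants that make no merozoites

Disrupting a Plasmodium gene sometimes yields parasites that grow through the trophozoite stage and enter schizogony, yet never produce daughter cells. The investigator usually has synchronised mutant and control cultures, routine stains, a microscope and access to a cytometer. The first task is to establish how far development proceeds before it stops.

Count Giemsa nuclear bodies and Hoechst foci as separate measurements. Treating fluorescent spots as nuclei can conceal a failed final division, because that division normally accompanies segmentation and chromosome sets separate beforehand within a common envelope.

Prepare thin smears at two-hour intervals until after controls mature. At a matching late time, stain an aliquot with Hoechst 33342 for ten minutes at 37°C, count foci, and measure schizont DNA content by cytometry. Use identical bins for both counts, with a top bin that generally requires the final division. Verify that the stains agree in segmented controls, then compare mutant with control.

| DNA content | Hoechst foci | Giemsa nuclei | Suggested defect |
|---|---|---|---|
| Low | Few | Few | Replication |
| Normal | Few | Few | Segregation |
| Normal | Many | Few | Final nuclear division |
| Normal | Normal | Normal | Segmentation alone |

Without Giemsa, the last two rows are easily confused. Evidence for the third interpretation remains slight, however, and closely packed nuclei can merge on a smear. Report both counts, and image the nuclear envelope before making a firm assignment.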